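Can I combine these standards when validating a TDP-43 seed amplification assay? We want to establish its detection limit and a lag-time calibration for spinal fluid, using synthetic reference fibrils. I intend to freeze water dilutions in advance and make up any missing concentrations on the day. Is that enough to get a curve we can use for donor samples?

Match diluent and freezing history first. With alpha-synuclein, in one assay at least, freezing water dilutions shortens lags, particularly at low doses. TDP-43 may differ, but a similar shift could flatter your detection limit. Split a low and a high standard, freeze half of each once, and compare triplicates on one plate with unseeded controls.

Spinal fluid can also speed or inhibit alpha-synuclein seeding, so spike one low TDP-43 dose into several negative donors' fluid beside buffer, and treat cross-donor quantities as approximate. For now, build your whole curve fresh in seed-negative spinal fluid.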